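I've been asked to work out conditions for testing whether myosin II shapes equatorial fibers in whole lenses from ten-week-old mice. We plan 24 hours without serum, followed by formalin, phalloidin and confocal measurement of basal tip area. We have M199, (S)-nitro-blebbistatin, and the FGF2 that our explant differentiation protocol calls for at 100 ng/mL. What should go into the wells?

Copying that protocol would be quickest, but its purpose is to transform a tissue, and mine is to preserve one. An amount selected to force a response may be far more than upkeep requires. The untreated samples then become a treatment group of their own, without my having anything to compare them with.

FGF2 affects exactly what I'm measuring. At just 5–25 ng/mL, basal protrusions dwindle and tips pack closer together. I'd expect that at 100 too, though I'm extrapolating. My baseline areas would be too small, and I could miss a drug effect in tips that were already compressed. With no FGF2, I'd get deformed hexagons and stress fibers instead.

The maintenance dose for these lenses is about 1 ng/mL, a hundredth of the explant dose. I'll put that in every well, in M199 with 0.1% BSA, glutamine and antimicrobials. As the figure rests on mostly qualitative imaging, I'll check our batch by comparing vehicle lenses with freshly fixed ones, lined up at the fulcrum.

The inhibitor needs similar restraint. A customary 50 µM makes these fibers look abnormal, so I'll start nitro-blebbistatin at 40 µM, with matched DMSO at no more than 0.2%, and look for shorter fibers and apically displaced nuclei to confirm that it worked.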